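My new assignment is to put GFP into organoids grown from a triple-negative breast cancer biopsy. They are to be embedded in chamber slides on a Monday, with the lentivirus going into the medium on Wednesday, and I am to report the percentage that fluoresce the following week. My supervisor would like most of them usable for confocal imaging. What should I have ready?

I need alginate microgels ready before Monday. If I embedded in straight Matrigel, the set gel would hinder Wednesday's vector and hardly any organoids would turn green. With half the volume replaced by 0.5 wt% alginate microgels, I can expect about nine in ten to do so. Keeping pure Matrigel would mean transducing in suspension first, which this schedule rules out. I will therefore mix packed microgels and Matrigel 1:1 at 4 °C, seed, set the slides at 37 °C for 5–10 minutes, and apply a titrated dose overnight on Wednesday.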